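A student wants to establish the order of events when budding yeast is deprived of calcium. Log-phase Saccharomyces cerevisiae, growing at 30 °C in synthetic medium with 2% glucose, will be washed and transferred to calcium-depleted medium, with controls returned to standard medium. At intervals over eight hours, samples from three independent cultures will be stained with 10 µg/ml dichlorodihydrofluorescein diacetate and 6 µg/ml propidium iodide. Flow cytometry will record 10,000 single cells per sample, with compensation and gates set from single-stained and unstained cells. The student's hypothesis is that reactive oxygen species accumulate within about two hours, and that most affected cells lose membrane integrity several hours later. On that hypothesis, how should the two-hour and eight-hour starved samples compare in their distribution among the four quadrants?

The two dyes report different events. Dichlorodihydrofluorescein diacetate is deacetylated inside cells and oxidised to green fluorescent DCF, whereas propidium iodide (PI) enters only when the plasma membrane is damaged. Healthy cells are therefore double negative, oxidant-stressed cells with intact membranes are DCF-positive and PI-negative, and cells that have lost integrity are PI-positive.

Permeable cells can leak DCF, so some may appear positive for PI alone. This affects which PI-positive quadrant they occupy, but it does not alter the predicted order, provided that both quadrants are counted as membrane-damaged. If oxidants accumulate first, the green signal must rise while PI is still excluded. Controls in standard medium should remain mostly double negative throughout.

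At two hours, the starved sample should therefore show a marked shift from the double-negative quadrant into the DCF-positive, PI-negative quadrant, with few cells in either PI-positive quadrant. By eight hours, that DCF-only population should have shrunk, and most affected cells should be PI-positive, appearing as double positive where they retain DCF and as PI-only where they have lost it.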